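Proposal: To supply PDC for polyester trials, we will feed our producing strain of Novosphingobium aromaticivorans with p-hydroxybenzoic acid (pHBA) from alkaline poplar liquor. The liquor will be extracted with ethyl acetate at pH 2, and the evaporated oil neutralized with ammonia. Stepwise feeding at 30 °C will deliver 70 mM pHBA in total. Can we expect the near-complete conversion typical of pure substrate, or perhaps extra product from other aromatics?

Review: The forecast treats a crude mixture of acids as though it were a single compound. When such a mixture is neutralized, every acid takes its share of base and leaves a cation behind, whether or not the cells can use that acid. The salt dose can therefore far exceed the substrate dose.

Extraction at pH 2 probably collects many acids besides pHBA, and the oil can need about four ammonium ions per pHBA. You would deliver roughly 280 mM ammonium, while conversion starts to suffer near 100 mM. Organic inhibitors may contribute too. The evidence is limited, but expect to lose more than half of your projected monomer, a loss that extra aromatics will not repay.

Please extract twice at pH 5.5 with equal volumes of ethyl acetate, confirming recovery, and back-extract into successive portions of plain water. Concentrate to about 75 mM pHBA, neutralize with ammonium hydroxide, and accept the feed only if its molar ratio of ammonium to pHBA is near 1. Dilute into medium to about 45 mM, and feed in steps that keep reactor pHBA below 20 mM.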